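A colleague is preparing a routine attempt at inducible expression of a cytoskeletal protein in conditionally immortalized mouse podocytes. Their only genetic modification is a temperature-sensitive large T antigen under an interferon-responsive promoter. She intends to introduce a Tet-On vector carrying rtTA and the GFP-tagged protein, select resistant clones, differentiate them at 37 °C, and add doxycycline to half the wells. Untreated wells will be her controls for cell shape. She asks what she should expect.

She should expect ordinary Tet-On behavior, with little expression in untreated wells, a clear rise with doxycycline, and some variation among clones.

The words "conditionally immortalized" are a reason to read the derivation, because some such lines are made with Tet-Off. In a human granulosa line of that kind, Tet-On clones can express without added doxycycline. The likely explanation is that the host still makes tTA, which binds the incoming Tet operators in the absence of drug. That history would call for a pilot before any cloning.

Her podocytes are controlled by temperature and interferon, and they have no other modification. They therefore contain no Tet regulator until she supplies rtTA. A reporter test for tTA would add nothing, and there is no reason to change the host or the switch. The standard procedure is enough.

1. She should introduce the vector, select with the antibiotic, and expand several independent clones in medium with tetracycline-free serum.

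2. She should split each clone into treated and untreated wells and measure the tagged protein, using parental cells to define background. This is the usual leak check, since an individual integrant can be leaky in any host.

3. She should retain clones with a low untreated signal and strong induction, then find a doxycycline dose that gives the protein level she needs.

4. She should confirm that induction still works after differentiation, because that is the state in which she will measure shape.

5. She should compare treated and untreated wells within each retained clone, including parental cells given the same dose to reveal any effect of the drug itself.

Her plan can go ahead as proposed, with untreated wells of the validated clones serving as off controls.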